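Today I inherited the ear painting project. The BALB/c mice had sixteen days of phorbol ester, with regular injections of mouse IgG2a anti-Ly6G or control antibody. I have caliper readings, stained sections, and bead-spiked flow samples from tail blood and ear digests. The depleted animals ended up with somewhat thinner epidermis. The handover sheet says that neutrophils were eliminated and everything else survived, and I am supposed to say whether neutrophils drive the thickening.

Survival doesn't tell me whether anything became more abundant. This antibody can push monocytes up, so I may be looking at two changes at once. I'll work out monocytes per microliter and per ear relative to the painted controls, with confidence intervals, since percentages would rise anyway.

If they're up, I'll request a repeat with rat 1A8 and its isotype, checking that monocytes really stay flat and ear neutrophils drop substantially. Thinner epidermis again would support a neutrophil role. Otherwise I can't separate monocytosis from the murinized antibody's deeper depletion.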